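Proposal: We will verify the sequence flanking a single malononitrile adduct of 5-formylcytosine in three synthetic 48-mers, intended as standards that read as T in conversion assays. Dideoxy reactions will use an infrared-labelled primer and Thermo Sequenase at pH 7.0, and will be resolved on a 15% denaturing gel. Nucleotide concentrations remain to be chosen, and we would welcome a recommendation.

Review: Those concentrations matter, because one template position has no unique partner. Competing substrates divide a reaction between their products, and if one product is slow to react further, it piles up as background.

In your system, the adduct accepts both A and G, and the polymerase pauses once it has inserted A. A mix designed around the T reading would therefore put truncated strands in every lane, obscuring the neighbouring bases that you mean to verify.

Design it to promote G insertion. Specify 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, with two hours at 60 °C. Use ddATP, ddGTP and ddCTP at 3% of their respective dNTPs, and ddTTP at 4%. Include a terminator-free lane, and if it shows heavy pausing, reduce dATP relative to dGTP again while preserving those percentages.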